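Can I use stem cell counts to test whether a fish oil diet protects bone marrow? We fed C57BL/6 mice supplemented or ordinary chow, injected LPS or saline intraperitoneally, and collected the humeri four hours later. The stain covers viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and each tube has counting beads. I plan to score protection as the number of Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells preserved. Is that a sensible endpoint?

**Best answer:** Your endpoint would score marker retention as cell survival. Stem cells turn CD201 down sharply within four hours of LPS, so they leave your gate while remaining in the bone.

Count live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in all four groups, since that population holds steady this early. Then analyze its CD201⁺ percentage and CD201 intensity as separate responses to diet. Evidence for the steady count is limited, so check your ordinary chow groups for similar totals and overlapping Sca-1 and c-Kit profiles.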